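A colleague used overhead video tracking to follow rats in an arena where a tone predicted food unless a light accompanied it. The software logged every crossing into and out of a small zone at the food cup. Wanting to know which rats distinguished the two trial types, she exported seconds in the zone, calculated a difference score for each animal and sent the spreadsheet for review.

Zone records arise from rats lingering, darting back repeatedly or approaching promptly. Each may discriminate through a different habit, and habits change with practice, so occupancy alone overlooks learning.

Export and report occupancy, entries and cue length minus arrival latency, scoring unvisited trials zero. Standardize each over all of one rat's trials, fit principal components to that rat alone, and compare trial types on the first component, signed toward approach. Repeat for every animal. Evidence for this score is limited, so verify it against each animal's raw tracking curves.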